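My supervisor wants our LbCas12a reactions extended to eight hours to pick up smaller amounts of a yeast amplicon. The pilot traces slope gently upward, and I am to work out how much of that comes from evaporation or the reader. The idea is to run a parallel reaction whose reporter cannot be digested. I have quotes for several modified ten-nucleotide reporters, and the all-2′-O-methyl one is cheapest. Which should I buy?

Any cutting in this control would masquerade as drift. That rules out the cheap option, since activated LbCas12a cleaves strands made wholly of 2′-O-methyl, and wholly phosphorothioate ones too. Could I get away with a few locked nucleic acid (LNA) residues? They would slow digestion or favor certain sites, but eight hours leaves ample time for fragments to appear. All ten positions must be LNA.

Support for this is thin and other groups' experience is uneven, so I will challenge the batch with 50 nM Cas12a, 50 nM guide and 20 nM target at 37 °C. I will follow 200 nM reporter overnight beside a no-target well, with the same pair of wells for plain DNA. The LNA traces should agree within noise while the DNA traces separate widely.

Then I will sample a 500 nM reporter reaction over time, stop the aliquots at 65 °C for 10 minutes, and run a 20 percent polyacrylamide, 8 M urea gel. If only full-length material appears, I can use this reporter's slope to estimate drift.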